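In a tube separated into detergent and water layers, a protein with a GPI lipid anchor belongs in the detergent. I read today that aggregates partly stay in the water, probably with their lipid buried, until guanidine unfolds them. A test that needs an exposed feature can evidently overlook a concealed one.

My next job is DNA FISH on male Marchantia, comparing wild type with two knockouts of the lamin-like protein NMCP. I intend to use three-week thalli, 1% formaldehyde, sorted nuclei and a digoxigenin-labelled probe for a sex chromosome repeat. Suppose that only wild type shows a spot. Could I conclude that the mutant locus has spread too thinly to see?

I would be inferring structure from missing signal in chemically crosslinked samples, where a target can vanish simply because nothing can get at it. My repeat is the counterpart of the anchor, the probe of the detergent, and fixed chromatin, probably, of the aggregate. Agreement between two knockouts would not help, since both could be masked alike.

I would be calling a detection failure a measurement of compaction. As it happens, this locus does appear decondensed without NMCP, but it is visible when lightly fixed. Routine fixation can wipe out the mutant signal while sparing wild type, so a blank tells me nothing about volume.

The protein remedy does not transfer directly, because I should limit the obstacle from the outset. I will start both genotypes at 0.1% formaldehyde, with 0.3% and 1% for comparison, and record how many intact nuclei show signal. I will confirm that wild type remains compact and peripheral, and check nuclear size and shape before and after hybridization. Only then will I compare signal volumes, between samples fixed alike.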